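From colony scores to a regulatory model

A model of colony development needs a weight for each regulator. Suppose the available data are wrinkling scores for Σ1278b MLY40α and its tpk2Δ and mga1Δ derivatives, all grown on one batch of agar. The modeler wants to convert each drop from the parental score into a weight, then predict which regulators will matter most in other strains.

Obtain true single-mutant scores before fitting. MLY40α has a premature stop in RIM15 (1216G>T) that its partner MLY41a lacks. Almost invisible alone, it turns the slight effects of these deletions into large ones, so subtracting the parental score leaves both weights inflated.

Confirm intact RIM15 in MLY41a by sequencing, remake the deletions there, and estimate weights against that parent. Enter the old knockouts as double mutants. Give mating type its own term, informed by RIM15⁺ strains of both types, since MATα independently lowers complexity a little.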